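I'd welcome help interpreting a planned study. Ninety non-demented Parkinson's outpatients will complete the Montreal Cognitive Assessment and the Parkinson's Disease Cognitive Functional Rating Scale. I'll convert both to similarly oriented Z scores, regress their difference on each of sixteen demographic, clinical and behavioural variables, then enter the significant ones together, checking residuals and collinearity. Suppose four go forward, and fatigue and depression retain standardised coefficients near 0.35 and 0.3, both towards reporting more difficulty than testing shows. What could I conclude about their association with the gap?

Your final model has 90 patients for four predictors, or about 22 each. Small-sample bias can trouble logistic models with few events, but your outcome is continuous, and least-squares slopes are not biased simply because the sample is modest. Sample size mainly affects precision. With moderate correlation between predictors, standard errors should be roughly 0.1, giving 95% intervals of about 0.15–0.55 for fatigue and 0.1–0.5 for depression. Screening sixteen candidates can flatter the survivors somewhat, but is unlikely to produce two coefficients around three standard errors from zero.

You could conclude that greater fatigue and depression are each moderately associated with reporting more cognitive difficulty than testing shows, after adjustment for each other and the other two variables. A one standard deviation increase in either goes with roughly a third of a standard deviation shift in the gap. The coefficients are too close to rank, so present both, with their intervals, as cross-sectional associations of similar strength.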